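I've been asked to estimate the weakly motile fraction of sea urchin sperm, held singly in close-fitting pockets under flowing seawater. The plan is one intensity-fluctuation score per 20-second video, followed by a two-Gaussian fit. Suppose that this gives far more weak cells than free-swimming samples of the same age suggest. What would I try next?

Each individual would be classified on one glimpse in cramped surroundings. If activity comes in bouts, a glimpse can turn a rest into an apparent defect, and more samples just repeat the mistake.

Bacteria in tight traps alternate between high and low motion, which inflates their slow fraction. Sperm beat differently, so this is only a suspicion, but pauses in the pockets would make me condemn good cells.

I'd therefore distinguish time spent slow from cells that remain slow. I'd film for a few minutes and calculate the intensity's standard deviation in sliding windows, initially 5 seconds, relative to an empty pocket. Switching should appear as single cells dropping and then recovering, whereas exhaustion should give a lasting decline. If they switch, I'll report persistently slow, switching and persistently fast fractions with the recording length, and leave claims about free swimming to unconfined tracking.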